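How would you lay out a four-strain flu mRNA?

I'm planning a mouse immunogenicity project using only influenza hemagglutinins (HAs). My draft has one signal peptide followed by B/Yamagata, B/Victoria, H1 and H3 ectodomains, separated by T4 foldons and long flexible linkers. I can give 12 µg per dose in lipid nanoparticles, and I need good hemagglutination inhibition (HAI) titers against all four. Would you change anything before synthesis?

Split it into two mRNAs so that each B HA leads its own chain, directly after a signal peptide. Use Yamagata–H1 and Victoria–H3 at 6 µg each, keeping your foldons and linkers. That fits your dose limit.

Your draft risks a weak Victoria response. In mice, B HA can give poor HAI titers when another antigen precedes it, even if that antigen is another B HA and the two are well spaced. The two-chain arrangement avoids the weak Victoria response. Simply swapping the B HAs would leave Yamagata in second place, so I wouldn't count on that as a fix. A need for a free N-terminus is one possible explanation, but the mechanism isn't settled.

The penalty is known for B/Austria/1359417/2021, and your isolates may behave differently. Dose on days 0 and 21, then run day 35 HAI separately against all four strains, ideally with single-HA mRNAs as references. Include H1 and H3 because their junctions and neighbors will have changed too. Send the two B-led constructs for synthesis.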